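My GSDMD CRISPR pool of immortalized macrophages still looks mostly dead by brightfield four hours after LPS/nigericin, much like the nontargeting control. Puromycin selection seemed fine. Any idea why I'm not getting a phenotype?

You may have a phenotype that brightfield is hiding. GSDMD-deficient macrophages still activate caspase-1 and caspase-8 and divert into apoptosis, so by four hours they can look equally dead. Nigericin can also make them look swollen and necrotic, probably osmotically. Measure LDH or PI uptake at 30, 60, 90 and 240 minutes after 10 µM nigericin. Knockouts should lyse later than controls. For shape, try 5 mM ATP, where knockouts should shrink and fragment while controls balloon. The nigericin effect varies between labs and may not hold in your line, so compare both triggers.

The next possibility is incomplete editing, since puromycin resistance doesn't prove knockout. Blot for GSDMD, and if much remains, try another guide or isolate several clones.

Also include LPS alone and each trigger with 10 µM MCC950 pretreatment. Death despite MCC950 suggests NLRP3-independent toxicity, so lower the trigger dose if the LPS-only cells look healthy.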